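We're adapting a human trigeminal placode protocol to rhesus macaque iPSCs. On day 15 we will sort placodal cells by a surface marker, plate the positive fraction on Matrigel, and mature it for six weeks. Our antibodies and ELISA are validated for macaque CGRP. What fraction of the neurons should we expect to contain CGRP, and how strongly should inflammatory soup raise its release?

Cross-reactivity would be most people's first question, and your validated reagents dispose of it.

I would look at the sort, which leaves progenitors to mature without the cells that they arose among. Whenever those cells help to decide fate, selecting for purity can eliminate the subtype that you were after.

In human cultures, hand-isolated placodes become non-peptidergic, probably through losing a signal from the surrounding flat cells. Your negative fraction would contain any macaque equivalent. I therefore suspect that you'll see little CGRP and weak evoked release, and might mistake this for a species difference. I can't give a figure, because both the species and the separation method differ.

With human cells, keeping the flat cells gives mostly CGRP-positive neurons and about a three- to fivefold soup response, so try that beside your sort. Dissociate the complete day-15 culture with Accutase and seed some unsorted, at 200,000 cells/cm² on Matrigel with 2 µM forskolin. Give the sorted cells identical density and medium. From day 55, compare CGRP staining and evoked release. If the dependence carries over, the unsorted wells should win on both, and you should drop the sort.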